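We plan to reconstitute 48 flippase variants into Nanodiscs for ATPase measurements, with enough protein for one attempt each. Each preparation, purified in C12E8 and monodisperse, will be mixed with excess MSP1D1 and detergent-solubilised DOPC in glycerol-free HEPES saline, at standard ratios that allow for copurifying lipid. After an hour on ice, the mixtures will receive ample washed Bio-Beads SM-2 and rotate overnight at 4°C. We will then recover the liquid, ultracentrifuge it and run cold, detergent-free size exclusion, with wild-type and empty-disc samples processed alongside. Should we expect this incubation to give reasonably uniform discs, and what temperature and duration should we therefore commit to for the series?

Your first consideration is whether the lipid stays fluid during detergent removal. The familiar warmer assembly temperatures were chosen for DMPC and DPPC, which melt at about 24°C and 41°C. DOPC melts near −17°C, so it is comfortably fluid both on ice and at 4°C. Warming offers no benefit on that count and would expose potentially fragile variants to detergent at a higher temperature.

Detergent removal deserves more thought, because the classic recipes use cholate, which has a high critical micelle concentration and leaves readily. C12E8 has a critical micelle concentration near 0.1 mM and would dialyse poorly. However, you are removing it by adsorption, and SM-2 beads bind it well. Cold slows uptake, which would matter with a short incubation or marginal bead capacity, but you have ample beads and continuous mixing overnight. The beads also take up some lipid, though much less readily than detergent, so that mainly argues against extending the incubation for days.

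The other common causes of heterogeneous discs are addressed by your conditions. There is no glycerol to interfere with assembly, the starting protein is monodisperse, and your ratios account for copurifying lipid. Excess scaffold favours one flippase per disc. MSP1D1 encloses a bilayer roughly 8 nm across, enough for the dozen or so transmembrane helices of a typical flippase complex with some surrounding lipid. Ultracentrifugation and size exclusion will remove aggregates and most vesicles, while any remaining empty discs contribute no ATPase activity of their own.

An individual unstable variant may still reconstitute poorly, but the risk that this incubation spoils the series is low, and your parallel wild-type and empty-disc samples will help you interpret any outliers. You should expect reasonably uniform discs. Go ahead with one hour on ice followed by overnight rotation at 4°C, about 16 hours, for all 48.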